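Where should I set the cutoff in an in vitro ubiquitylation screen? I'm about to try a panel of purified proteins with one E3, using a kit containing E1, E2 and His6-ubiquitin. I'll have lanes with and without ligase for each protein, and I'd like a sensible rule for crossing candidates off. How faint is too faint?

Discarding the faintest lanes is customary, but with His6-ubiquitin it can lose you a good substrate. MCAK is the known example: SCF-Fbxw5 modifies it poorly with that form and far faster with untagged ubiquitin. Your E3 may or may not behave similarly, which you can check by running equal concentrations of both forms at matched early times.

For the screen, substitute untagged ubiquitin, keep your ligase controls and probe for the candidates themselves. Count clear ligase-dependent kit signals as positives, but cross nothing off until you've tried it with untagged.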